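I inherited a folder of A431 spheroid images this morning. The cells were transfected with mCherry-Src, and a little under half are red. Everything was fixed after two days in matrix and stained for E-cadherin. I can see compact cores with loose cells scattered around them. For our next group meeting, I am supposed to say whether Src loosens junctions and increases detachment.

The natural first move is to compare red cells with the dark cells beside them. But those dark cells have spent two days touching Src-expressing cells. If they are the main ones losing junctions and leaving, I would call Src protective when it had actually increased escape.

So I need separate mCherry-only spheroids, matched for size and percentage transfected. If none exist, I will grow both conditions together.

For each independent transfection, I will calculate the detached share of all cells, red cells and dark cells, then subtract the same share in the mCherry-only culture. The all-cell difference goes on my first slide, and the other two show who is leaving.

E-cadherin gets those three comparisons too, at fixed microscope settings, with cores, rims and loose cells each compared with their counterparts. I will not normalize to dark neighbors.

A response in dark cells could also reflect faint or lost expression. Until I have scored labeled, never-transfected cells mixed into both conditions, I can only call it consistent with an effect on neighbors.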